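A neuron with a phase-locking score near zero is easily dismissed as ignoring rhythmic stimulation. Yet it may fire faithfully at two opposite points of every cycle, which cancel when the score averages them together.

An unchanged biofilm reading can deceive as well. Bacteria may thicken on a well's floor, but once their stain is dissolved along with a heavy ring at the surface, little difference remains. Combined readings can conceal their components' behaviour.

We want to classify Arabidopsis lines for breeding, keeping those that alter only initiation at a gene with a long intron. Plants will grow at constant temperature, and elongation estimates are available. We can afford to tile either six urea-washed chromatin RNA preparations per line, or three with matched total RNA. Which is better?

Classification here rests on a sum, and replication cannot recover what cancels within it. Nascent RNA, like the floor film, carries the wanted response. Excised introns (lariats), degraded slowly from the 5' end, would oppose its gradient like the second firing peak. Faster-splicing lines could then give flat line/control ratios and be wrongly kept.

Choose matched total RNA, because indirect evidence from one gene suggests that washed chromatin retains lariats. First calibrate the control's total profile. If it declines toward the 3' end, a rising total RNA ratio indicates slower splicing; if it rises, faster. Fit both fractions with a lariat term and a shared retained fraction, and shortlist lines whose ratios are flat in both.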